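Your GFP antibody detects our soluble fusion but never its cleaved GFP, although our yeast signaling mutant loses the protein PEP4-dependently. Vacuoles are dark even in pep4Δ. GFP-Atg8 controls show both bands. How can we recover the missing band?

My best bet is that there is no band to recover, because the fusion never reaches the vacuole. Your GFP-Atg8 control shows that you can generate and detect free GFP, and a delivered fusion should normally accumulate and light up pep4Δ vacuoles. Loss of Pep4 may instead be restoring the protein indirectly, for example through amino acid supply, TORC1 signaling or growth rate. For now, call the loss Pep4-dependent and leave the site unresolved.

I would first suspect reduced synthesis, then proteasomal degradation, which usually consumes GFP along with its partner. Compare wild type, mutant, pep4Δ and the double mutant, kept in log phase for several doublings and harvested at an OD600 of about 0.5. Measure the transcript by RT-qPCR and run a cycloheximide chase at 100 to 250 µg/mL, sampling at 0, 30, 60 and 120 minutes. Less mRNA with unchanged protein decay points to expression, which a promoter swap can test. If neither changes, look at translation. If decay is faster, try 50 to 100 µM MG132 in a pdr5Δ background. Cycloheximide itself suppresses autophagy, so confirm a flat chase by promoter shutoff.

Deleting PEP4 might also prevent a phosphorylation that destabilizes your protein. That mechanism is unproven, but you can compare gel mobility across the four strains, with and without phosphatase treatment. Rescued protein that is cytoplasmic and less phosphorylated would suggest an effect upstream of degradation.

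The remaining possibility is real delivery that is too faint to see, since acid quenches GFP and pep4Δ vacuoles are still acidic. Image the double mutant with FM4-64 after 30 to 60 minutes in 1 µM concanamycin A, in medium buffered near pH 7, with starved GFP-Atg8 cells as a positive control. If the lumen lights up, enrich the fragment from the PEP4 signaling mutant using GFP nanobody beads and about 50 OD units of cells, then blot onto a 0.2 µm membrane and look near 27 kDa. Dilute the GFP-Atg8 lysate to match your fusion, since an abundant control can disguise poor sensitivity. Retagging with acid-tolerant mCherry is the fallback.

Before investing much, put PEP4 back on a CEN plasmid in the double mutant. If the protein stays high, the rescue probably comes from a suppressor or a background difference.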